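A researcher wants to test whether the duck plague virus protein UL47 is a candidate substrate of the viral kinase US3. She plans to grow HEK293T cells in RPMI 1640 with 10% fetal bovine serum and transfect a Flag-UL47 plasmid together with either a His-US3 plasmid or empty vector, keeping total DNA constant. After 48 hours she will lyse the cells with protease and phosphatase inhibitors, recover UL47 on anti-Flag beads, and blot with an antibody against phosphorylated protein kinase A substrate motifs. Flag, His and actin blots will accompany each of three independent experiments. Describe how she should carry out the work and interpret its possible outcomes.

My first question is whether a human cell line could mislead her about two duck virus proteins. Transfection bypasses any need for infection, and recognition depends mainly on the kinase and the sequence around the target site, both of which she supplies. The host would have to create an interaction that never occurs in duck cells, or lack an essential partner. That is possible, but not likely enough to undermine a test for a candidate substrate.

I also wonder about cellular protein kinase A, which targets the same motif. Its basal contribution will appear in the empty-vector sample. US3 could stimulate a host kinase, so an increase wouldn't prove direct transfer, but candidacy doesn't require that. As for the antibody's many other targets, the Flag pull-down removes most of them. A contaminant would have to both survive washing and migrate with UL47, which seems unlikely.

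So I would go ahead as planned. She should transfect subconfluent cells with equal UL47 plasmid and total DNA, lyse them cold at 48 hours, save some input, and incubate equal amounts of cleared lysate with anti-Flag beads. After washing with inhibitors present, she should blot the eluates for the phospho-motif and Flag, and the inputs for Flag, His and actin. The readout is phospho-signal at UL47's position divided by recovered Flag signal, and a US3-only pull-down is an easy check on bead background. A reproducible increase with US3 makes UL47 a candidate substrate, to be followed up with kinase-dead US3, site mapping, a purified-protein assay and confirmation in duck cells. Equal signal in both samples suggests host phosphorylation with no detectable US3 contribution. No signal despite good expression and recovery means no phosphorylation that this antibody can see, leaving other sites possible, while poor US3 expression or UL47 recovery makes the run uninformative.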